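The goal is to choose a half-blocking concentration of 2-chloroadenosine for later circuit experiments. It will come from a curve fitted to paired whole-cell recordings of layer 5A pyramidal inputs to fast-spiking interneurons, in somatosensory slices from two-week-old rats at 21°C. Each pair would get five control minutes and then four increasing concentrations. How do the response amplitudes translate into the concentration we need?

Write amplitude as U(t) × f, the untreated response at time t multiplied by the fraction the drug spares. Dividing by baseline gives f × U(t)/U(baseline), which equals f only if U holds constant.

At this rat connection, unlike most layer 2/3 pairs, U nearly doubles within 20–30 minutes as the patched pyramidal cell releases more transmitter. Half-block then reads as 0.5 × 2 = 1, inflating your chosen concentration.

So chart U in untreated pairs, keep initial values separate, and compare groups at equal recording times. Stimulate for 30 minutes, confirm a flat baseline, and only then start dosing.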